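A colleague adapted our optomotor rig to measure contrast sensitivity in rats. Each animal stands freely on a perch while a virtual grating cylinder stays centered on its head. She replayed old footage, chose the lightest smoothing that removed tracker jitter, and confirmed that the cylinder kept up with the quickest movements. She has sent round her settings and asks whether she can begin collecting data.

Slow the following first. A rapid cylinder shift expands stripes on one side and may startle the animal like a looming object. Its recoil then shifts the cylinder again. Footage cannot react, so her check would miss this cycle. She should average the center over about 0.7 seconds, leaving rotation and scored head angles untouched, then extend the window with live rats until shifts stop setting off repeated jerks. That setting should serve for all groups. The evidence is informal and comes from mice, so her own head and center logs should decide.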